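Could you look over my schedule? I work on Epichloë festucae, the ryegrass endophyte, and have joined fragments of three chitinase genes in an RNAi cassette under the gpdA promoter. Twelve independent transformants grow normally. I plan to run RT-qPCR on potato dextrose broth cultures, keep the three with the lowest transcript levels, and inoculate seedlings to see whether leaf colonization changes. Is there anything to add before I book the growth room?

Book it earlier, because inoculation should come before selection. Even under gpdA, a chitinase that is suppressed in broth may be at normal or higher levels in grass. You could discard useful lines and keep ones with little knockdown where it matters. This has been seen in a few pathogens, and only plant samples will tell you whether your endophyte behaves likewise.

First, track wild type in ryegrass and choose early and established harvests that catch all three genes active. Then inoculate every candidate, wild type and an empty-vector strain, allowing at least three colonized plants each per harvest.

Quantify each chitinase separately in that tissue, including untargeted relatives, with primers that avoid the cassette's fragments. Subtract the mean Cq of stable, fungus-specific references to get ΔCq. With near-perfect efficiency, the fraction remaining is 2^−(line ΔCq − wild-type ΔCq), using wild type from the same plant harvest.

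Keep lines in which all three targets fall. Should none qualify, rebuild the cassette or claim only the silenced genes. Measure transcripts again when you score colonization, and trust an effect only if independent lines share it.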